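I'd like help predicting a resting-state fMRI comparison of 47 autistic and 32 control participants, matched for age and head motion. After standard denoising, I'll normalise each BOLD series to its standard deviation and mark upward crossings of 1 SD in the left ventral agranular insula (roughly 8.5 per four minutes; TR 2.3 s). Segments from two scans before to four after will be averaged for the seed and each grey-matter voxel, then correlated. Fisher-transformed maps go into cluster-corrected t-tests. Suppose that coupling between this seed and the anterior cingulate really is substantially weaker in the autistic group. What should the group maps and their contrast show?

The obvious expectation is weaker insula–cingulate correlation in the autistic group. Could discarding the data between events hide that? It would if the difference lay mainly in quiet periods, but large excursions carry much of the covariance behind ordinary connectivity. Also, 8.5 seven-scan windows cover up to roughly 60 of every 104 scans, and both groups undergo the same selection with matched motion.

The expectation therefore holds. Both maps should show a salience-network pattern, including bilateral insula and anterior cingulate, with weaker cingulate values in autistic participants. Given a substantial difference and 79 people, the contrast should probably yield a corrected anterior cingulate cluster, with controls exceeding the autistic group.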